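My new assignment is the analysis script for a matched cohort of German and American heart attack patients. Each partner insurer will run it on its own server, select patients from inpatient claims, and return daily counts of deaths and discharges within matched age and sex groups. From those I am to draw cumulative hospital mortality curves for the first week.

Billing rules decide whether someone who dies just after arrival ever enters inpatient claims. German claims normally include that person, while American claims may not, so an identical script can penalize Germany, probably more so over just one week.

With inpatient claims alone, I must exclude everyone admitted and discharged on the same date, dead or alive, at every insurer before matching. Those patients leave both the death counts and the cohort totals. I'll show these curves beside the unrestricted ones, noting that they describe only patients still in hospital after the admission day.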